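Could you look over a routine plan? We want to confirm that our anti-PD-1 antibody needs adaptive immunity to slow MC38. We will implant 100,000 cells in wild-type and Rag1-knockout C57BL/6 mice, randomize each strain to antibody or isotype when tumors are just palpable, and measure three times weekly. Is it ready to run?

You are giving a deficient host an easy challenge, which can conceal a defect when whatever remains is enough for the job. In mice depleted to under a fifth of normal T cells, the survivors can still support an anti-PD-1 response against just-palpable MC38. People using those mice should pilot several tumor sizes, since laboratories get mixed results with larger ones, and may need chemoradiotherapy to separate the hosts.

That concealment requires some working T cells, however. Rag1 knockouts make no mature T or B cells, so there is no adaptive remnant to do the work, however small the tumor. If the antibody depends on adaptive immunity, its benefit should disappear in them.

Run it as written. Keep the early start, which favors a clear wild-type response, and compare the antibody's effect over isotype between the two strains.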